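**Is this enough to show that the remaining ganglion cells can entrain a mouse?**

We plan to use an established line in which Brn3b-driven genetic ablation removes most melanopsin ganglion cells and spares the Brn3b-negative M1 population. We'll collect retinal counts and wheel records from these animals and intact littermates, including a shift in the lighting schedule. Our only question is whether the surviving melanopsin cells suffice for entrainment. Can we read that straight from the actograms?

Yes, your design answers that question.

The label "Brn3b-negative" causes trouble when someone takes it to mean that a cell will be unaffected by deleting the gene. After embryonic Brn3b deletion from melanopsin cells, the M1 cells projecting to the suprachiasmatic nucleus shrink despite that name. They therefore cannot serve as unchanged controls in a knockout comparison.

You are removing cells and asking what the survivors can do. Whether they contain a little Brn3b or none, they are the cells left to support the behavior. Measuring their Brn3b transcripts would not alter your conclusion.

Use your retinal counts to verify the expected ablation. Then check that activity takes on a 24-hour period with a stable relation to the lights and follows the shifted schedule. As in any entrainment experiment, release the mice into darkness to distinguish clock resetting from simple suppression of running by light. If they follow the shift and begin free-running from the new phase, conclude that the survivors suffice under your lighting conditions.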